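A hasty reader, seeing mutant yeast die as readily as normal yeast, would decide that the missing gene has no role in the death. But when resting yeast are killed with glucose alone, some deletions protect at a just-lethal dose and fail at the conventional, much larger one. The excess possibly bypasses individual pathways.

Hearing researchers face something similar. They judge the ear's outer hair cells by faint sounds that the cells generate, yet old mice can keep almost normal emissions after losing many of them. The reason is unsettled, though the survivors may be enough. Both tests can hold steady while something important underneath is lost.

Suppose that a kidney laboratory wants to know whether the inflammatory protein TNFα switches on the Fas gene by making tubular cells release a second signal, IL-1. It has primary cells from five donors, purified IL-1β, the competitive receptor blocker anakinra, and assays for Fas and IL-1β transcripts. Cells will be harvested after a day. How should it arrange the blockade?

Once again, a component will be judged by whether an outcome survives interference. Released IL-1 could be in surplus, like the glucose, and receptors that escape the drug could carry on, like the remaining hair cells. The analogy cannot say how little is enough. For Fas in these cells, it happens to be tens of picograms per milliliter, so a necessary signal could easily look irrelevant.

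Genes answering to one receptor can reach full output at very different doses. Anakinra can reduce IL-1β transcripts tenfold while Fas remains fully induced, probably for that reason. The laboratory should therefore chart Fas against diminishing IL-1β until induction vanishes. Next it should take a dose that fully induces Fas and covers what the cells might release, and search for a nontoxic anakinra concentration that nearly erases that induction. Finally, it should test vehicle, TNFα and IL-1β with and without the drug. An unchanged TNFα response supports independence only if IL-1β's induction of Fas is blocked alongside it.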